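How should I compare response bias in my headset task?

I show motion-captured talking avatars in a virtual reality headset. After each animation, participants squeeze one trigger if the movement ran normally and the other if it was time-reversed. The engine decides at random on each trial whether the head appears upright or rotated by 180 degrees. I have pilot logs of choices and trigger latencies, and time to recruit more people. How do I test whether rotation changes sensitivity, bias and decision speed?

Your engine can flip the head between any two trials, while you ask whether its movement is normal. An inverted head looks conspicuously abnormal, so people may partly answer about orientation, choosing "normal" for upright heads. Switching may also distract them, especially on inverted trials. Randomization therefore risks creating two of the three effects you want to measure, and recruiting more people will not fix that.

I would run it this way.

1. Put upright and rotated heads in separate blocks with a rest between them. Give half your participants each order. This is the essential change.
2. Within each block, shuffle equal numbers of normal and reversed animations.
3. Reuse the same animations in both orientations, and note which include blinks. In face videos, blinks make direction easier to judge, and their absence encourages "forward" answers.
4. Enable the triggers only when the animation finishes, so that viewing time is equal.
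5. For each person and orientation, let H be the share of normal animations called normal and F the share of reversed ones called normal. Using the inverse cumulative normal z, compute d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2.
6. Compare d′, c and log latency across orientations, and check whether the differences depend on block order. Test each c against zero too. A negative value means a preference for "normal", which may persist in both blocks.

Expect an upright sensitivity advantage to survive, while bias and latency differences may fade. You can report sensitivity from your pilot, but say that its other differences could reflect response association and switching.

The evidence is limited and comes from face videos, so the mechanisms are hypotheses and the extension to avatars is untested. To check, randomly assign people to mixed or blocked versions with equal trial counts, then test the design-by-orientation interaction.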